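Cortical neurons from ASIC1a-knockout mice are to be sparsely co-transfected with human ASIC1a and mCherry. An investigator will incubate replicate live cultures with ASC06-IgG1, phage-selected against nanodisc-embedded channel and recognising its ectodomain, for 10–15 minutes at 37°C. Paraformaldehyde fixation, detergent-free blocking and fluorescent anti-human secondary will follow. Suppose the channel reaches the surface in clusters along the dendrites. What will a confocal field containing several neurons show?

The few mCherry-positive neurons will carry bright antibody puncta along their dendrites, while neighbouring untransfected neurons will show only background staining.

The antibody recognises the ectodomain, so it can reach surface channels on living cells, and 10–15 minutes is enough for useful labelling. It cannot cross intact membranes to reach channels in the endoplasmic reticulum. A little bound antibody may be internalised at 37°C, but without detergent the secondary will detect mainly what remains outside. Because co-transfected plasmids usually enter the same cells, the puncta will follow the red-filled processes.

A new antibody might conceivably bind some other neuronal surface molecule, but the field contains its own control. The untransfected neurons have the same native surface molecules and receive the same reagents, yet lack ASIC1a entirely. Cross-reactivity would stain them too, so it could not plausibly produce a pattern restricted to transfected cells, and nothing here gives a reason to expect it. Puncta on red dendrites beside unstained neighbours can therefore be read as surface human ASIC1a.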